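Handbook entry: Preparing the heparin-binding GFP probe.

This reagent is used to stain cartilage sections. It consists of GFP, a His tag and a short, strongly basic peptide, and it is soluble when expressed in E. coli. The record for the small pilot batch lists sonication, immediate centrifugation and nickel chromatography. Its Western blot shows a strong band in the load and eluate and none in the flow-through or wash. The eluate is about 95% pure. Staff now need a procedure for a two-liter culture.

The usual approach is to clarify and load at once, and its flaw is the assumption that soluble protein will bind. Basic peptide fusions often slip through nickel columns, possibly because the tag is obscured. Such cases can benefit from 15–18 hours in 0.2% sarkosyl at room temperature before centrifugation, with the same concentration in the eluent. This probe is absent from the flow-through and wash, so it already binds well. Use the ordinary procedure.

1. Lyse on ice in the pilot buffer with EDTA-free protease inhibitors, because cold limits proteolysis and EDTA strips nickel.
2. Centrifuge promptly and filter to protect the column. An overnight detergent treatment would risk clipping with no loss to recover.
3. Increase the resin volume in proportion to the culture, so that its capacity is not exceeded.
4. Load, wash and elute with imidazole as in the pilot, since those conditions gave clean protein.
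5. Dialyze into storage buffer to remove the imidazole.
6. Run all fractions on a gel to confirm that capture held at the larger scale.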